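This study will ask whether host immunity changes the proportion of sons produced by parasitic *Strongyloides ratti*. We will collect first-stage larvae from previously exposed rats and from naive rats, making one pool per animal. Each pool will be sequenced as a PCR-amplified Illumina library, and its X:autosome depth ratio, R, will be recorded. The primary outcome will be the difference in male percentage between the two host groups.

The conventional estimate, 2(1 − R), assumes females give 1, yet individual XX infective larvae give roughly 0.7 in such libraries. A similar deficit in our pools would inflate male percentages and shrink the group difference. Because that value comes from a lone dataset and laboratories disagree, we will first measure the ratio, b, in known females of matching stage and protocol.

If b is near 1, we will retain the conventional estimate. Otherwise, although its real-world accuracy is unknown, we will compare groups using 2(1 − R/b), assuming shared bias and equal DNA per larva.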